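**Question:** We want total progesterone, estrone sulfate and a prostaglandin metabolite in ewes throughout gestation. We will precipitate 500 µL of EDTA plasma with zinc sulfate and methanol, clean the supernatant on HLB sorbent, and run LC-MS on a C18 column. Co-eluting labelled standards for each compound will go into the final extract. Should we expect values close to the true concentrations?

**Best answer:** Most people would ask about ion suppression, but your co-eluting standards should correct for that.

I would look at the point where you divide the sample and let one portion speak for all of it. When a target is associated with the portion left behind, the remainder understates it. In crabs, a molting hormone is concentrated in easily lost parts of its storage organ, so an incomplete dissection can make a full store seem nearly empty.

You will leave behind a protein pellet, and your analytes bind proteins. Some probably go down with it, before your standards arrive. I would therefore suspect low values, by different amounts for different compounds.

For plasma panels of this kind, brief proteinase K digestion before precipitation improves recovery, whereas phosphoric acid pretreatment can reduce it. Sheep have their own binding proteins, so compare native peak areas in digested and undigested aliquots from early and late gestation. Higher yields with digestion would justify adopting it.

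For that test, mix the standards into the plasma first. Add proteinase K to 0.4 mg/mL and calcium chloride to 5 mM, without acid, and shake for 15 minutes at 37 °C. Precipitate with 250 µL of 0.1 M zinc sulfate and 500 µL of cold methanol, spin, and dilute the supernatant to 25% methanol for loading.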